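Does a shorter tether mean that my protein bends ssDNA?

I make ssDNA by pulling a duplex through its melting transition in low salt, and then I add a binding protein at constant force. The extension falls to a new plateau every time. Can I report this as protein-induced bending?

That alone does not show bending. The melted complement usually remains attached, and a protein that couples the strands splits the load between them, so each stretches less. From your bare ssDNA extension curve x(F), calculate x(F) − x(F/2). At 80 pN, this gives about 0.05 nm/nt with no compaction at all, and partial coupling gives less. Your protein may or may not bridge strands, so remove the complement with an exonuclease and repeat at the same force, buffer and occupancy. Interpret only the shortening on that true single strand as conformational change.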